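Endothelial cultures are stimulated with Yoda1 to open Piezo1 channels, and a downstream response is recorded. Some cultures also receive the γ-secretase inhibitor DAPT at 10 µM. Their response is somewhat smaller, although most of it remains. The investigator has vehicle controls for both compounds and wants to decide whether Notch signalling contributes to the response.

**1. Which two explanations fit the smaller response?**

The output may need Notch, or the cells may have received a weaker stimulus. DAPT can lower Yoda1-evoked calcium entry by around a third, potentially shrinking any calcium-dependent output. Near-complete loss would be harder to explain that way, but a modest loss is inconclusive.

**2. Which measurement is missing?**

The investigator needs fura-2 calcium recordings under the same dosing schedule. Integrate each baseline-subtracted 340/380 trace over one fixed interval covering the sustained signal, then subtract the corresponding area without Yoda1. The fraction lost equals 1 − (inhibitor area / vehicle area). Evidence for DAPT's effect is narrow, and its size may vary with cells and timing, so never apply a stock correction.

**3. Which intervention separates the explanations?**

Inhibit ADAM10 with 5 µM GI254023X, which can stop Notch1 cleavage without detectably altering calcium entry. Verify both properties in these cultures. A reduced response then supports the pathway, whereas an intact one points towards DAPT's upstream action. Because both proteases have other substrates, naming Notch1 also requires NOTCH1 knockdown, with its own calcium check.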